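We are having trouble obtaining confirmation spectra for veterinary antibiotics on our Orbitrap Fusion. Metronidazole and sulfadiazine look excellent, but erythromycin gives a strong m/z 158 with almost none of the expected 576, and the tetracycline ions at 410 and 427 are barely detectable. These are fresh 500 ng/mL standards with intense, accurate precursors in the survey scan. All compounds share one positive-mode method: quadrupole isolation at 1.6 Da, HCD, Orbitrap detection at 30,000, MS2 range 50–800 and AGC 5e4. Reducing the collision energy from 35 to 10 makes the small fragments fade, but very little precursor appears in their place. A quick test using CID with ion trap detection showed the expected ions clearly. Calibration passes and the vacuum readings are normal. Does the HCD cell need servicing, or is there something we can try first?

Try raising the MS2 first mass before booking service. In Orbitrap HCD scans, the Fusion can transmit ions poorly above roughly five times the first mass, so about 250 in your method. That would explain why the small drugs look fine and lowering the energy doesn't restore the heavier precursors. This doesn't hold in every lab, so test it on yours.

1. Run erythromycin at 150–800 against 50–800, at energies of 10 and 25. Recovery of 734 and 576 in absolute intensity at the same energy confirms the cause.
2. If that works, set ranges per compound, starting near 150 for erythromycin and 120–150 for tetracyclines, and keeping 50 for the small analytes. Then reoptimise energies over 15–35.
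3. If not, compare HCD and CID in both detectors over one range, since your quick test changed both. Losses confined to HCD or to Orbitrap detection justify checking routing multipole pressure and ion transfer calibration, then calling service.

Meanwhile, CID is a workable fallback once validated against your confirmation criteria.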